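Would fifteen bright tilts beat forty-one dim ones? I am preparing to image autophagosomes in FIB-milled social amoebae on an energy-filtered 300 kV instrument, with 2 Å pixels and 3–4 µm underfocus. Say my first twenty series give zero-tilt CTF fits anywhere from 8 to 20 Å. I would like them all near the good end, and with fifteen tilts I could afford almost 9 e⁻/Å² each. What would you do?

Turning up the exposure is the usual response to weak Thon rings, but on these lamellae it improves the wrong number. Going from around 1 to 9 e⁻/Å² gives an untilted image better signal-to-noise and a higher confidence score, yet the fit ends at roughly the same resolution. Local thickness limits how far it goes, and thinner areas go further.

You would also pay for the missing tilts. With total dose held constant, 5° and 10° steps give larger alignment residuals and worse ribosome template matching than 1–3°, and fifteen tilts across ±60° puts you between 8° and 9°.

Those twenty series will contain everything you need:

1. Find the image in which the lamella is perpendicular to the beam. Because of pretilt, this is generally not the one at stage zero.
2. Motion-correct it and run Gctf or CTFFIND4. Write down the resolution as well as the score.
3. Align the series with patch tracking and reconstruct it.
4. In IMOD, measure the distance between the lamella's two surfaces at the imaged position.
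5. Plot fitted resolution against that distance for images of similar dose and defocus.

Expect a slope with plenty of scatter, since thickness accounts for only about a third of the variation at 1–2 e⁻/Å², and more at higher doses. Only if there is no slope would I turn to fit settings, drift and contamination, and compare two doses at matched thickness before touching the milling.

Once you see the thin areas fitting further, try making a few lamellae thinner alongside your normal ones. I say a few because thick areas may also be dirtier or less well vitrified, which further milling might not cure. Picking places that are already thin makes sense regardless, so choose your autophagosomes there and keep all forty-one tilts: dose-symmetric, 3° apart, ±60° from the pretilt, at about 3.2 e⁻/Å² each.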